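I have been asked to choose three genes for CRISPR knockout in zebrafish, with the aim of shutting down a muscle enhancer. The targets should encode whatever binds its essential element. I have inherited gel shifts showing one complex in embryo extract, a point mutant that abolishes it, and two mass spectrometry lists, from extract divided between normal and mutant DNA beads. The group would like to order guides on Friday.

Months of breeding will rest on those lists, and subtracting one from the other is unsafe. The real binder can cling to mutant DNA and get struck off, while incidental proteins fill my shortlist. Before choosing genes, I want a control that has been emptied of the binder.

I'll prefractionate fresh extract, add poly(dI-dC) at gel-shift salt, and halve it. One half meets mutant beads, and its supernatant goes onto fresh wild-type beads. The control meets wild-type beads, and its supernatant goes onto fresh mutant beads. DNA loading must match, and each incubation gets about an hour in the cold. Both halves shed sticky proteins, but only the control should lose the factor early. This approach has little track record, so I'll verify that by shifting both supernatants.

After washing the second beads identically, I'll salt-elute and submit the active fraction with its counterpart. I'll rank enriched proteins by spectra and distinct peptides, then test translated candidates alone and combined. Guides can wait until I reproduce the band and antibodies supershift the native complex.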